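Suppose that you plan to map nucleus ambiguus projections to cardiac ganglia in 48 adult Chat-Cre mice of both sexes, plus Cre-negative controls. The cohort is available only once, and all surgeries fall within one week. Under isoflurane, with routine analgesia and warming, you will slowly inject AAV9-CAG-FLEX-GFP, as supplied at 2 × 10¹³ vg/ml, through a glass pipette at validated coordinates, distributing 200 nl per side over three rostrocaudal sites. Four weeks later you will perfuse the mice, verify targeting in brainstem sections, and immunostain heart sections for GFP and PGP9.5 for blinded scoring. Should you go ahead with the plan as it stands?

Four weeks should be enough for GFP to fill vagal axons over the few centimetres to the heart. Each site receives about 67 nl, which should do little mechanical damage when injected slowly. Spread to the cholinergic dorsal motor nucleus would confuse the source of cardiac fibres, but I will see that in the brainstem sections, and the Cre-negative mice cover leaky expression.

The volume is modest, but what about the dose? At 2 × 10¹³ vg/ml, 200 nl contains 4 × 10⁹ genomes per side. If that reaches roughly a cubic millimetre containing around 10⁵ cells, I am supplying tens of thousands of genomes per cell. Only a fraction will reach nuclei, but CAG is a strong promoter and AAV9 transduces motor neurons well. That is a range in which vector load and sustained GFP overexpression can injure neurons. I don't know the threshold for this lot in these cells, so toxicity is plausible rather than certain.

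How much would it cost me? Nucleus ambiguus is small, and it supplies the larynx, pharynx and oesophagus as well as the heart. Bilateral injury could remove the axons I want to map and also impair swallowing and airway control, killing mice before perfusion. Expression builds over two to three weeks, whereas all my surgeries finish in one. I would have injected all 48 before the first showed signs, and the cohort cannot be replaced. The Cre-negative controls would give no warning, since they express almost no GFP. Simply diluting tenfold would probably be safer, but might leave the fine cardiac terminals too sparsely labelled.

The risk of losing the cohort to delayed toxicity is too substantial for me to use the stock untested. I will first inject a few separate Chat-Cre mice with dilutions of this lot, around threefold, tenfold and thirtyfold, and follow them for the full four weeks, assessing weight, breathing, ambiguus neuron survival and cardiac labelling. The main cohort will then get the lowest dose that labels terminals well without injury.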